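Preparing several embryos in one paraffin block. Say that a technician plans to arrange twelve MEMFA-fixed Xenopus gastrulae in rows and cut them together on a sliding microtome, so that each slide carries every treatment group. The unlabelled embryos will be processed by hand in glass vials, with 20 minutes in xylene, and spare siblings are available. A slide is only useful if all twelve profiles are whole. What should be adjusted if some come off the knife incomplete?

The usual response is to trim the xylene time further, on the assumption that the tissue has become brittle, but for yolk-rich early Xenopus embryos the clearing may already be too short. Working experience is that they section better after overnight xylene, although by how much is unknown.

Check: Take spare siblings through 24 hours of 70% ethanol, then absolute ethanol and absolute isopropanol for an hour apiece. Divide them between two vials, several to a vial. Clear one for the current 20 minutes and the other for 12–16 hours in pure xylene, both at room temperature. Give each an hour in paraffin at 65°C, embed in coded blocks, and cut identically at 8–10 μm. Tally whole sections embryo by embryo before breaking the code.

Action: Poor results from both vials call for a review of dehydration and wax infiltration. Worse results from the overnight vial call for less time, and a draw leaves the choice to convenience. When the overnight vial cuts better, clear all twelve embryos that way before arranging them in the block.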